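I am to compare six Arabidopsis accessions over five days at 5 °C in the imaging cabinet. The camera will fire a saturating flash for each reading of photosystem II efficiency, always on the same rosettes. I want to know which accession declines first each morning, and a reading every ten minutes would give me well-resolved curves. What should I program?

Every reading is also a treatment. Preliminary evidence suggests that measuring more often than hourly substantially inhibits chilled Arabidopsis, for unknown reasons, and I could mistake that for cold injury. Even hourly readings aren't proven harmless, so I need matched plants chilled alongside, spared daytime flashes and dark periods. I'll compare predawn Fv/Fm, final ΦPSII and growth. If the measured plants do worse, I'll try a longer interval and retest. I'll program hourly readings, moving to ten minutes only if that schedule shows no penalty in the same comparison.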